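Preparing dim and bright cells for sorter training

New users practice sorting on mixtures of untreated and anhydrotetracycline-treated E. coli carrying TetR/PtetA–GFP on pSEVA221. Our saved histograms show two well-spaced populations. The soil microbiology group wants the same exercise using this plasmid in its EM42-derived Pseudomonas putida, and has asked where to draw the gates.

1. Set the saved gates aside. Expect both cultures to be bright, at roughly 1-fold induction, since even this low-copy plasmid can express almost fully without inducer here.
2. Check this very plasmid, because the evidence is slim and labs' results differ. Measure untreated, two-hour-treated and empty-vector cells separately, since mixing hides their identities.
3. Calculate (treated − empty)/(untreated − empty) from medians to remove autofluorescence.
4. If bright peaks overlap near a ratio of one, use empty-vector cells as the dim population. Alternatively, test another Tet design, as some, even identically named ones, switch in this species.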